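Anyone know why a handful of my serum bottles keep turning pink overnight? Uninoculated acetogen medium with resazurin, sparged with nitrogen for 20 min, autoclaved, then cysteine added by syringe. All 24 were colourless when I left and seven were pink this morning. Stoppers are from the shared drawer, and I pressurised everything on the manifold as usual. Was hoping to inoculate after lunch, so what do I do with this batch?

Oxygen is getting into those seven, most likely through worn stoppers or poor crimps. Set them aside and inoculate the other seventeen after lunch, provided they are still colourless and holding pressure. All 24 went colourless, so the cysteine worked, and a problem with the whole medium would usually affect them all.

Check pressure with a needle gauge, or see whether the gas pushes out the plunger of a sterile, nitrogen-flushed syringe, keeping your thumb over it. Then repressurise the pink bottles and submerge them. Bubbles through the top mean an overpunctured stopper, while bubbles at the edge or a cap that twists easily mean a bad crimp or chipped lip. Look at the stopper material too, since shared drawers collect silicone and natural rubber ones that pass oxygen even while holding pressure.

If the seals are sound and all butyl, suspect air in the manifold lines, especially if the seven were gassed first or on the same branch. Purge every line and needle for a few minutes before connecting. Air in the cysteine syringe can do the same, so flush that with nitrogen as well.

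If seventeen is enough, remake the rest. If you need them today, faintly pink bottles that pass the leak test can be rescued by exchanging the headspace three times through a sterile filter and adding another 0.2 to 0.3 g/L of cysteine hydrochloride from a fresh anoxic stock. Warm them to growth temperature and use them only if they clear and stay clear for an hour or two. Keep those for starters, because the extra cysteine adds carbon and sulfur. Leaking bottles need new stoppers, sparging and autoclaving.

Next time, use new thick butyl stoppers from your own bag, pierce them with 23 gauge or finer needles, and make a few spares. Keep the overnight wait too, as it catches bad bottles before they cost you an inoculum.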